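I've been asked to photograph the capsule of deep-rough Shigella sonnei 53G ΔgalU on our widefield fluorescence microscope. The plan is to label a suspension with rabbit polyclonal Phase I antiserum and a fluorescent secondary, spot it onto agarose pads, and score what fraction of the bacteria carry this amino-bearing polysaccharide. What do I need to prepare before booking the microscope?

Ordinarily I'd label living cells to keep formaldehyde away from the amino groups, but that could have me scoring capsule producers as bare. By flow cytometry, this mutant stains faintly and erratically when alive, yet strongly and specifically when fixed beforehand. The gain is unproven for microscopy, but my cells will be labeled in suspension in the same way, so fixing first is my starting point.

That adds a night. I'll harvest at OD600 0.5, dilute to 2 × 10^7 CFU/mL in PBS with 0.5% formalin, and agitate overnight at room temperature. Only then will I wash and add antiserum, initially at 1:5000 for an hour at 4°C, followed by a wash and the secondary.

To check that this carries over to imaging, I'll include a polymer-negative strain and an unrelated antiserum. A bright outline could also come from periplasmic polymer, so I'll call it surface capsule only if an antibody against a periplasmic protein labels permeabilized cells and leaves my fixed ones dark.

I'll fix on Monday and book the microscope for Tuesday.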